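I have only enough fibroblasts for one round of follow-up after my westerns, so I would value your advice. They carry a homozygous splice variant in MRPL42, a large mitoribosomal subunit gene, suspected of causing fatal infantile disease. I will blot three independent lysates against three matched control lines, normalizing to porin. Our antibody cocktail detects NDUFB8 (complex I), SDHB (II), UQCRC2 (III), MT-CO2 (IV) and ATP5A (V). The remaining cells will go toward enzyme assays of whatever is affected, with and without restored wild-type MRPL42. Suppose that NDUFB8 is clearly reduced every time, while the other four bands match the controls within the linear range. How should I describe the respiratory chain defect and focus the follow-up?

A reproducible fall in NDUFB8 indicates loss of complex I, because this nuclear-encoded subunit is unstable when assembly fails. MRPL42, however, serves the ribosome that makes all thirteen mitochondrially encoded proteins, including subunits of complexes I, III, IV and V. Complex I contains seven of them and may suffer first, but the expected defect is a combined one. Much therefore depends on what the normal bands can exclude.

Porin reflects mitochondrial mass as well as loading, so extra mitochondria could depress the normalized signals. That would shift all five ratios together and cannot explain selective NDUFB8 loss. Unchanged SDHB, from the entirely nuclear-encoded complex II, also argues against a normalization artifact.

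The ATP5A and UQCRC2 antibodies detect their subunits whether or not these sit in finished enzymes. ATP5A persists in a stable F1 assembly without the mitochondrially encoded membrane subunits, and UQCRC2 can persist in intermediates. Neither band establishes normal function.

MT-CO2 seems more reassuring because the mitoribosome makes it. Yet a denaturing blot measures the accumulated pool, including protein in incomplete assemblies. Complex IV also needs MT-CO1 and MT-CO3, and a shortage of either could lower activity while MT-CO2 looks normal. Assaying only complex I would thus risk spending the last cells while missing a complex IV deficiency, along with the chance to show its rescue.

The result should be described as reduced complex I subunit abundance, with a combined respiratory chain defect not excluded. Complex I deficiency is very likely, and hidden complex IV deficiency is plausible enough that the word isolated should be avoided. The follow-up should measure both complex I and complex IV activities in control, patient and MRPL42-restored cells, with citrate synthase and complex II as references, adding III and V only if material remains. Low activities of both, corrected by wild-type MRPL42, would establish a combined deficiency despite the normal MT-CO2 band.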